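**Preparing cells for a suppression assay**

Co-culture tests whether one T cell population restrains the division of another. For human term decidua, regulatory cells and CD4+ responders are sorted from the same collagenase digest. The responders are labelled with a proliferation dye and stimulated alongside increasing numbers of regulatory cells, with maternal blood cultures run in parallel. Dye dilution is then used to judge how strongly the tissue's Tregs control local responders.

The assay describes only the cells that enter it. Borrowing the blood definition leaves CD127-bearing decidual Tregs untested, while insisting on CD25-negative, PD-1-negative responders selects an unusually quiet part of the tissue.

Obtain the decidual Tregs by their high CD25 and low CD26, without regard to CD127. Draw responders from the whole CD25-low/intermediate range, apart from a buffer just beneath the Tregs. Retain responders rich in PD-1. Although such FOXP3-negative cells have been described as regulatory, their interferon-gamma and granzyme expression suggests that they are conventional effectors. The blood cultures still use CD25-high CD127-low Tregs with CD25-low CD127-positive responders.

Experience with these markers differs among laboratories, so first stain fixed samples from several donors for FOXP3 and Helios. Compare CD26 and CD127 gates, seeking boundaries that capture most double-positive cells while admitting few others. Stain both sorted products too, since contaminating effectors can affect the readout.

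Suppression by CD26-sorted decidual cells has not been established. Treat them as an enriched population whose function is under test, and include responder-only wells and controls matched for total cell number.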